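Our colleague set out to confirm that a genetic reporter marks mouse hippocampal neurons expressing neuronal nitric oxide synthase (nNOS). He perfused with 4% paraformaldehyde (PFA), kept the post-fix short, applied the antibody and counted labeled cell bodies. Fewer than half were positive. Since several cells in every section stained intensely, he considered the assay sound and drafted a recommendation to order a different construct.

Repeat the measurement on tissue fixed briefly in 1% PFA, with no exposure to 4% at any point. His short post-fix offers little reassurance, because the brain had already been perfused at full strength. That treatment can hide about half of the otherwise stainable somata, most likely through epitope masking. Intense cells show only that abundant nNOS remains detectable.

He should make the fixative in 0.1 M phosphate buffer at pH 7.4 and work out the timing himself. One, two and four hours of block immersion at 4°C are reasonable guesses, followed by prompt washing. The earliest point with sound morphology and reporter signal throughout is the one to keep. The benefit is not widely documented and may depend on the antibody, so a 4% sample should share the staining batch.

Each animal's score is the percentage of reporter-positive somata that also contain nNOS in thin confocal planes. He should expect pyramidal cells to stain, and remember that the score omits neurons positive only in their processes. Replacing the construct can wait for this recount and for recombinase-negative controls.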